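A mixture that hasn't been stabilized goes on reacting while you wait. Consider SpyTag and SpyCatcher, which link up irreversibly. Boil them in detergent, put the tube away, and leftover partners can apparently still link, possibly after refolding. Your gel credits the experiment with bonds made in storage.

Consider also particles of peptide and messenger RNA. After weeks in the refrigerator they can damage cells less, probably because free peptide joins the particles or sticks to the tube. That change is welcome, but again the sample's age has shaped the result.

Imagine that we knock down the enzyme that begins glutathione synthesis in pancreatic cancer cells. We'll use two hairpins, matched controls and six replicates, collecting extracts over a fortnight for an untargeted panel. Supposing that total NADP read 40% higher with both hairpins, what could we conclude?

We could conclude only that the extracts give different signals. They are our waiting tubes, and NADP+ and NADPH probably break down and interconvert inside them. Both hairpins deplete glutathione, changing the extract's chemistry, so both could produce the same bias. Our parallels can't tell us its direction.

The pool might really have fallen, because untargeted profiling can invert this result despite matched controls. Look first at precursors and products of NADP-dependent reactions. Disagreement warns you, although agreement proves nothing. Then extract fresh cells in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralize after three minutes on ice, and measure both forms by same-day targeted LC-MS. Spike each into spare wells from every group. If recovery differences are well below the effect you find, trust this assay and report any discrepancy.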